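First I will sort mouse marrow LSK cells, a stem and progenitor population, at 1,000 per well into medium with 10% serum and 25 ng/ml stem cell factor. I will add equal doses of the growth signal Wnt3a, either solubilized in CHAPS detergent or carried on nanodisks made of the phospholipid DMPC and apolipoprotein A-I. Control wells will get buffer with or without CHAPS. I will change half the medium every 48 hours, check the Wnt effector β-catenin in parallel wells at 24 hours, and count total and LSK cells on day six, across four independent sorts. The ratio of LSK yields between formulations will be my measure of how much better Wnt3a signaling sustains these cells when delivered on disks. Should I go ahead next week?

A higher LSK yield with disks could mean better Wnt3a signaling, but those wells also receive DMPC and apolipoprotein A-I, and none of our controls contains either. Together these make a particle much like nascent HDL, which draws cholesterol out of membranes and supplies phospholipid. Membrane cholesterol affects cytokine receptor signaling and proliferation in blood progenitors, so the carrier could change yield by itself, either mimicking a Wnt benefit or masking one. Serum already contains lipoproteins, but we cannot assume they swamp fresh, cholesterol-free disks. Even a 15% change in daily growth compounds to more than twofold over six days.

The β-catenin check would not separate these explanations. It can show that Wnt3a is active at 24 hours, but both formulations could stabilize β-catenin while the difference on day six came entirely from the carrier.

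CHAPS could also inflate the ratio by harming the comparison cells. Here we are covered, since buffer with and without CHAPS will expose that effect. Wnt3a may also lose activity when the detergent is diluted, but keeping this lipid-modified protein active is part of the delivery advantage we want to measure, so that is no flaw.

Sorting variation and medium changes are less troubling. Counting noise on 1,000 cells is only about 3%, comparisons within each of the four sorts cancel much of the preparation variability, and losses during feeding should fall similarly on all wells. Counting total cells alongside LSK cells also helps distinguish general growth from retention of the phenotype.

We should go ahead next week only with one addition, which is empty nanodisks matched for lipid and apolipoprotein dose and replenished on the same schedule. Our measure should then be the gain from Wnt3a disks over empty disks, compared with the gain from detergent Wnt3a over CHAPS alone. We cannot be sure the carrier will have an effect, but we are confident that the raw ratio cannot be credited to Wnt3a signaling without that control.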